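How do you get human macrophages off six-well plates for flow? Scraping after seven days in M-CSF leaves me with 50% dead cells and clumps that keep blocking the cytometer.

Use Accutase and give it time, since scraping firmly attached macrophages tears them and releases DNA that glues the rest together.

1. Save any floating cells and wash twice with calcium- and magnesium-free PBS.
2. Add 1 ml Accutase per well for 15 to 20 minutes at 37°C, extending to 30 if they haven't rounded up.
3. Tap the plate and rinse gently with a P1000. Collect into polypropylene tubes containing cold PBS with 2% FBS and 2 mM EDTA.
4. Give stubborn cells a second round, using a soft lifter only once they are rounded. Leaving them behind can bias your sample.
5. Spin at 300 g for five minutes. If clumps remain, use 50 to 100 µg/ml DNase I for ten minutes in EDTA-free medium, as it needs magnesium and calcium.
6. Stain with a viability dye, Fc-block before adding antibodies, and pass through a 70 µm strainer just before running.

Accutase can reduce some markers, including CD163 and CD206. If those matter, compare one well lifted with cold PBS containing 5 mM EDTA for 20 to 30 minutes on ice, which spares epitopes but often yields fewer cells.

For the next batch, differentiate on non-tissue-culture-treated plastic, which makes lifting much easier. Temperature-responsive UpCell plates are the pricier fallback if viability stays below about 80%.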